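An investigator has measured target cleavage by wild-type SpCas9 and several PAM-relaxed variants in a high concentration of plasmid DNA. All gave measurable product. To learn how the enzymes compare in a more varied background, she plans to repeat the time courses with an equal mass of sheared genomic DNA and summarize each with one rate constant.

Question 1. Will matching the mass match the inhibition?

Answer: She cannot assume so. Despite similar PAM numbers, sheared genomic DNA can inhibit much more strongly, leaving relaxed variants without detectable product.

Question 2. What would a rate constant miss?

Answer: Wild-type can level off almost as quickly as before, but far lower. She must also fit and report amplitude, as a fraction of total target.

Question 3. How should she choose the dose?

Answer: She should pilot each competitor separately at zero and across 0.01–0.6 mg/mL, then compare where every enzyme cuts measurably.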